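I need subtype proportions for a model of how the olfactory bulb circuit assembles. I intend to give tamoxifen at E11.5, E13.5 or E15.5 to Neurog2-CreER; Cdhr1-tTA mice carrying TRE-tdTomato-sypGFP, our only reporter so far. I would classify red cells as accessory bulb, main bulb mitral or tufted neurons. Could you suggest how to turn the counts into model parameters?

Those counts would make your earliest cohort look almost purely accessory, since this reporter barely shows mitral cells that the drivers capture. The transgene may be silenced in mitral cells, or modest expression may escape detection without antibody staining.

Repeat the inductions with ROSA26-TRE-mGFP, keeping drivers, dose and timing fixed, and stain for GFP. Add E12.5, when mitral cells are abundantly tagged, to check their visibility in each line. Read the lines together, as mGFP gives lower accessory and external tufted counts. Model the E11.5 cohort as mixed, and set its proportions only once you have both sets of counts.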